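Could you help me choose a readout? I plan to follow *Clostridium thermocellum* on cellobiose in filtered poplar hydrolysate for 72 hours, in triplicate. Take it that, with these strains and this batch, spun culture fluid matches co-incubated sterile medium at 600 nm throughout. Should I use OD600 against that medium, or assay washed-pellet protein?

Measuring turbidity through a tinted liquid does raise a question, because any colour that the sample loses and the reference keeps is deducted from the signal. Both wild-type and tolerant strains can lighten poplar hydrolysate enough to read below zero. Where that happens, a flat trace may hide modest growth, and only the culture's own supernatant or a separate biomass measurement can settle it.

That error requires the liquid around the cells to differ from the blank. Yours matches at every time, so the subtraction leaves just the turbidity. Use OD600. Zero on the sterile medium, read the mixed cultures at the same path length, and score a rise beyond replicate noise as growth.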